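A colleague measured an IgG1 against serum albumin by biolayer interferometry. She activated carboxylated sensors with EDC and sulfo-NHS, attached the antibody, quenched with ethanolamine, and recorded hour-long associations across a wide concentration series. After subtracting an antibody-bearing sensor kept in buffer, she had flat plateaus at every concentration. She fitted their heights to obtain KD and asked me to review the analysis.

These traces arise as albumin accumulates on the sensor until association balances dissociation, with instrumental drift added on top. A buffer reference removes the drift provided that it is shared by both sensors.

That condition can fail when an antibody is held by protein A or an Fc receptor. Certain antibodies let go of those surfaces faster after binding antigen, so the sample loses material that the reference keeps. Binding and shedding can then cancel to give a false plateau, which calls for a prolonged exposure to concentrated antigen or a covalent comparison.

Her EDC chemistry, however, joined the antibody to the sensor through amide bonds. There is no capture interaction for albumin to weaken, so her subtraction is appropriate and no release test is needed.

She should go ahead with Req = Rmax·C/(KD + C), where Req is the corrected plateau, C is albumin concentration, and Rmax is the saturating response. After the usual checks that the concentrations bracket KD, nonspecific binding is negligible, and the residuals show no trend, she can report the value.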